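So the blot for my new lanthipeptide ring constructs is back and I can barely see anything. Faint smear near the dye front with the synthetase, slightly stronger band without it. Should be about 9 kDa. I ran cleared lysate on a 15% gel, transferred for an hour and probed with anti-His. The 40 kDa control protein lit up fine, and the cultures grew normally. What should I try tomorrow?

My best bet is that the peptide passed through the membrane and resolved poorly on the gel. A 40 kDa control won't reveal either problem. Tomorrow I would change the following:

- Run a 16% Tris-Tricine gel or 12% Bis-Tris in MES, with fresh reducing agent and a low-range ladder.
- Transfer to 0.2 µm PVDF in 20% methanol without SDS, for about 25 minutes at 100 V in a cold tank. Stack a second membrane behind it and probe both.
- Air-dry the PVDF and rewet it in methanol before blocking to improve retention.
- Load whole cells boiled in sample buffer, cleared lysate and pellet, each with and without synthetase.

Signal on the second membrane confirms blow-through. Signal mainly in the pellet means insolubility, common for these precursors, so purify on nickel resin in 6 M guanidine and desalt before running a gel. If whole cells look better than both fractions, suspect proteolysis and lyse directly in denaturant.

If everything stays faint, enrich 50 to 100 mL of culture on nickel and check by MALDI. For low yield, try overnight induction at 18 °C or a SUMO fusion.

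The weaker signal with synthetase could simply reflect coexpression burden. You'll need the mass spectrum to judge modification anyway, since each dehydration removes only 18 Da.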